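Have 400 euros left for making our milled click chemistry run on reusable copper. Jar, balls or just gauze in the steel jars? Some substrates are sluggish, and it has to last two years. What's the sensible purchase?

I'd buy solid copper balls for your steel jars, plus a little gauze. Impacts keep renewing their surface, and worn balls are cheap to replace. Gauze alone tends to crumple, tear and trap product.

1. Spend about 150 euros on pure, unlacquered copper balls in your usual size, with enough for several sets. Avoid plated steel and brass.
2. Put about 50 euros into pure copper gauze, to line the jar when a sluggish substrate needs more surface.
3. Spend about 25 euros on sodium ascorbate. For bulky pairs on gauze, try one equivalent and six to eight hours of milling, since it may help supply Cu(I). It also etches the copper, so compare runs with and without it. The balls may not need it.
4. Allow 40 euros for fine copper powder as a fallback for the worst cases.
5. Keep the remaining 135 euros for replacements in the second year.

A copper jar is better if balls and gauze together prove too slow and your workshop can make one cheaply. A commercial custom jar could swallow the budget, and copper threads and sealing faces deform, so I'd ask for a replaceable copper sleeve inside a steel jar.

Condition new balls by milling with a little silica for 30 minutes, then try your slowest substrate at 25 to 30 Hz before ordering the spares. Rinse, dry and weigh them between runs to track wear, and wash products with aqueous EDTA. Keep sodium azide away from all of this equipment, including residues in your organic azides, because it can form explosive copper azides.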